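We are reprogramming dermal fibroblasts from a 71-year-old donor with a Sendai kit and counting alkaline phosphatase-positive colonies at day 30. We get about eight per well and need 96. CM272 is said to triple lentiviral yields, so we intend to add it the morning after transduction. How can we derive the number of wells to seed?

Dividing 96 by 24 gives four wells, but all four could be empty. Colonies equal cells seeded, times the fraction retaining factor expression, times their conversion probability. CM272 raises conversion, which pays off with lentivirus or episomal plasmids. However, it also induces interferon genes, and Sendai supplies factors only while its RNA replicates. If retention approaches zero, so does the product, however much you seed. This explanation is unproven and evidence is limited, but total failure is possible. Omit CM272 and seed 96/8 = 12 wells plus spares, or change vector.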